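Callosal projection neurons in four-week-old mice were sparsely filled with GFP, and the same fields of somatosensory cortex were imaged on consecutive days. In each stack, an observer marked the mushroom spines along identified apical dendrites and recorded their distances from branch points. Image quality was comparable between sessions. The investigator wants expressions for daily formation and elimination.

Begin with the ways a marked position can change. Suppose N₁ structures are present on the first day, E are eliminated, F form, and M survive but relocate beyond the matching tolerance. Ignoring chance matches, comparison of the two images gives:

Apparent losses = E + M

Apparent gains = F + M

For developing presynaptic puncta, M cannot be neglected. Even large ones move, split and merge within minutes, so daily images support only net density change, and individual tracking requires rapid movies.

Here the marked structures are mushroom spines. Each is attached to its dendrite by a neck, and although its head changes shape, its base keeps essentially the same position. Thus M is approximately zero, and ordinary matching across days is appropriate.

Align each segment by its branch points, pair spines by the positions of their bases, and count the unpaired ones. Then:

Daily elimination (%) = 100 × lost/N₁

Daily formation (%) = 100 × gained/N₁

Check that N₂ = N₁ + gained − lost, and summarize by mouse. As usual, these rates omit spines that both appear and vanish between sessions.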